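When tests have a weak point in common, they can be unanimous and wrong. Think of asking where a neuron's calcium rise comes from. Blocking internal stores abolishes it, and blocking entry channels does nothing, so you credit the stores. But you watched only cell bodies both times, and missed entry that probably happens out on the dendrites.

Or think of disabling a fly gene by two different techniques and getting sick flies with each. You call the gene essential, yet mutants born without it are fine. Sickness has so many causes that your one readout has possibly made two artifacts look like confirmation.

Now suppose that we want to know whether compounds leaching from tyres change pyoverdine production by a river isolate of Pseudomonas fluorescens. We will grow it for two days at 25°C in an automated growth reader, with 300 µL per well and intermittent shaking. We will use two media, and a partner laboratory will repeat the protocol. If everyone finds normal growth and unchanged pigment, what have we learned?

Ask what stayed the same while we were varying things. A bias in that part gets faithfully reproduced, and our confidence rises for no good reason. Our media and laboratories are like those paired blockers or genetic techniques, and the little well is our cell body, the only place anyone looked. In one strain of a relative, P. aeruginosa, wells can conceal strong inhibition, probably because the controls are already short of oxygen. We don't know that our isolate does this, but we could be dismissing a pollutant that matters.

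So we have learned about cultures in wells, and before saying "no effect" we must try well-aerated flasks. Put 5 mL of one screening medium in a 50 mL flask and shake at about 180 rpm. Test each compound at the top screened dose that spares growth, in biological triplicate, with the reader running alongside. Divide pigment by density, and compare against solvent controls from the same kind of vessel. If only the flasks respond, report both outcomes and do your dose responses in flasks.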